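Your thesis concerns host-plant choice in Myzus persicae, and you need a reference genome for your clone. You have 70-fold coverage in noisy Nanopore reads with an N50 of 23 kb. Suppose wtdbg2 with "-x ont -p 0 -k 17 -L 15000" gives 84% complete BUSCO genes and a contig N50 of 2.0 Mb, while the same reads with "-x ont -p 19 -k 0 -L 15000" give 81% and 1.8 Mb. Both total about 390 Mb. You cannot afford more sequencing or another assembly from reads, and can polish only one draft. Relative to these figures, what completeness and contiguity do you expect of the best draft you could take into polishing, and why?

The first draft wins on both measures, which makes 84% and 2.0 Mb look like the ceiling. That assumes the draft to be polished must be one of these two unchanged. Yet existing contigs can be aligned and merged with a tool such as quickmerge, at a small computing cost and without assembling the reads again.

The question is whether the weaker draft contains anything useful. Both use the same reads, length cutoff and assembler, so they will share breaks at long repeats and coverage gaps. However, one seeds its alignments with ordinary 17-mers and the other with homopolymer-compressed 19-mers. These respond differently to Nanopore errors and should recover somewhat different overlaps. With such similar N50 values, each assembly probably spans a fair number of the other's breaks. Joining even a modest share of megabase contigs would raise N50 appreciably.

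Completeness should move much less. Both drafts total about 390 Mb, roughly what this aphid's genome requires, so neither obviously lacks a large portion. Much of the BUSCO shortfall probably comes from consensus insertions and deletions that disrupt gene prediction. When two contigs are joined in a merge, sequence from the other draft is spliced in across the break, carrying whatever genes it holds. That leaves errors elsewhere for polishing, but it can restore a gene that was split or left out. Could the weaker draft hold such genes? Equal total lengths do not mean identical content, and 81% need not lie wholly within 84%. Runs that find different overlaps should lose somewhat different regions, so each probably has genes the other lacks.

How many cannot be calculated from these figures. Experimental results are what tell us that such merges can gain genes as well as length, and the evidence is too thin to promise a number. Counting the BUSCO genes complete only in the second draft would show roughly how much is available.

Expect a merged draft to beat both inputs, with completeness modestly above 84% and contig N50 above 2.0 Mb. Run quickmerge with the first assembly as the query and polish that result. Since merging risks false joins and duplicated sequence, first test new junctions against the reads and recheck BUSCO.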